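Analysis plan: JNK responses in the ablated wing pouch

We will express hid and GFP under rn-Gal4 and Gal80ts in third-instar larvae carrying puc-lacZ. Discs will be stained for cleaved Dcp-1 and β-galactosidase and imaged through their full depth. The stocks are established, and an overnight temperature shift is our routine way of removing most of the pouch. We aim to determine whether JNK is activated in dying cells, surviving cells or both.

The puc-lacZ signal appears hours after caspase activation and is depleted in advanced apoptosis. Our overnight shift could therefore make the response look exclusive to survivors, while fixation straight after a short shift could miss it altogether.

The primary condition will be 6 h at 30 °C followed by 6 h at 18 °C, even though this kills fewer cells. Because these timings rest on qualitative imaging with another driver, we will also fix after 0, 12 and 24 h of recovery. Each time point will have identically shifted controls lacking hid.

We will score GFP, cleaved Dcp-1 and β-galactosidase independently. For each disc, we will report the fractions of caspase-positive and caspase-negative cells with reporter above control levels, inside and outside the GFP domain.

If caspase is active but the reporter is at baseline, we will move to a longer recovery. If death is extensive and only survivors label, we will shorten the pulse before calling dying cells JNK-negative. Labeled survivors within the domain will not count as proof of signaling from neighbors, since they may be responding to their own Hid.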